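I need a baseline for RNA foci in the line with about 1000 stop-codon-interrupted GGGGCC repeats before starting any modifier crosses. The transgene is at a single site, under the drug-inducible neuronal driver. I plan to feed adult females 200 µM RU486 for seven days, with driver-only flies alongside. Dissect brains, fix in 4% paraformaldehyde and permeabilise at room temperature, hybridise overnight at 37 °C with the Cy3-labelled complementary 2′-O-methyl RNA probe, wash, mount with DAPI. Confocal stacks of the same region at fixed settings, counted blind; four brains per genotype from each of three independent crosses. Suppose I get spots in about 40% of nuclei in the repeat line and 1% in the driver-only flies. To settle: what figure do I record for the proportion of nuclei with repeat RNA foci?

My first question is whether these spots are RNA. The driver-only flies show that the probe rarely produces nuclear spots by sticking to endogenous RNA, protein or other components, since they give only 1%. They lack the transgene, though, so they cannot tell me whether the probe binds its DNA, and roughly 6 kb of repeats would be a large enough target to see.

For DNA to account for much of the 40%, that locus would have to be single-stranded and accessible in a large share of nuclei. My protocol has no denaturation step. I fix and permeabilise at room temperature and hybridise at 37 °C, where such a GC-rich duplex should stay closed. Transcription could expose some of the G-rich strand in R-loops, but that would be a limited target at one site, compared with the many repeat transcripts made over seven days of induction. RNA is much the likelier source. An RNase-treated sample would be a simple confirmation, but I see no reason to discount the count while waiting for one.

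I also consider what the denominator means. DAPI labels glia as well as neurons, and the smallest foci will escape detection, so I am measuring the proportion of all nuclei in this region with detectable foci. That could be somewhat lower than the proportion among expressing neurons, but it serves well as a baseline if the region and settings stay the same.

I would record about 40% of nuclei with sense repeat RNA foci after seven days on 200 µM RU486, with the 1% driver-only background reported alongside. Subtracting that background gives about 39%, which makes no practical difference for the modifier crosses.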